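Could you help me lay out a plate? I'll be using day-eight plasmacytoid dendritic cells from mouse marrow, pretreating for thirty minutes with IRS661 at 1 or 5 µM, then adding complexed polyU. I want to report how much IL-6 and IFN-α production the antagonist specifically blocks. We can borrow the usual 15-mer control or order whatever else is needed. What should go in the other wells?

Choose your reference first, because it will be a substance added to living cells, and if it shifts their behaviour it shifts your zero. Even plain buffer can mislead: washed red cells can burst more in buffer than with protein present, probably because protein shields them, so subtracting the buffer reading hides a test protein's damage.

The borrowed oligo would be your misleading blank, with a twist that no analogy predicts. At 1 µM it can inflate the apparent block of IL-6. At 5 µM it can suppress IFN-α, making the block look too small.

I would leave it next door. The evidence is narrow, but at the lower dose it can trigger both cytokines without agonist and augment polyU-driven IL-6, all while polyU-driven IFN-α looks normal. Order IRS661's twenty bases in scrambled order, fully phosphorothioated, avoiding its 5′ inhibitory motif, CpGs and strings of guanines. Give vehicle, scramble and antagonist three sets of wells each: medium, transfection reagent and complexed polyU. Match the doses, validate each separately, and assay both cytokines in every well. If the scramble stimulates, replace it. If it inhibits, titrate both oligos down.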